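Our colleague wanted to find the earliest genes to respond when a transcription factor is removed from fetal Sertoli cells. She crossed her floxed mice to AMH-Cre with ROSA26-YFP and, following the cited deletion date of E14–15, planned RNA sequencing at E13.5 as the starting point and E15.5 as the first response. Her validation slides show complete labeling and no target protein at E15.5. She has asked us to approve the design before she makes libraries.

The design needs earlier samples. Both her slides and the cited date show only that deletion has happened by those stages. This driver can label essentially all Sertoli cells by E12.5, with the protein gone about a day later. Her starting point could already be a knockout, and E15.5 could mostly reflect secondary changes or cell loss.

Before sequencing, she should stain E11.5, E12.5, E13.5 and E14.5 gonads, sexing the youngest by PCR. She should identify Sertoli cells with a marker independent of her factor, such as GATA4, plus cord position where cords exist. For each embryo, she needs the fraction of Sertoli cells expressing YFP and the fraction of YFP-positive cells lacking protein. PCR on sorted fetal cells will confirm excision.

She can then sequence the last stage with normal protein and the first without it, each against age-matched Cre-positive, reporter-positive controls with wild-type target alleles.

The early timing rests on limited evidence, and reports differ between labs, so her own staining should decide the stages.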